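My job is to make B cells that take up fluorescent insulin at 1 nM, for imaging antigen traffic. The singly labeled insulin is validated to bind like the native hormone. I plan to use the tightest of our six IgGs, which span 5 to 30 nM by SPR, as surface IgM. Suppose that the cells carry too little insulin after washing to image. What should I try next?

The obvious suspect would be the dye spoiling binding, but the validation rules that out.

I'd be tempted to search for a still tighter IgG. Yet that would mean pushing harder on a proxy without having checked that it tracks what I need. A proxy measured on a different form of the molecule can get broad classes right and fine order wrong, and further selection on it just repeats the gamble.

My proxy is soluble affinity, and what I need is insulin staying on a cell. Those can disagree for anti-insulin clones as close as mine. The disagreement has no known explanation and little evidence behind it, so I can't count on a hidden winner. Still, I could spend months on new antibodies with a suitable one already in the freezer.

I'll treat the SPR order as possibly wrong for membrane receptors, and retest all six on B cells, with a nonbinder for background. After matching surface immunoglobulin with a Fab stain, I'll titrate insulin from 0.1 nM until the signal levels off. Then I'll load labeled insulin, add excess unlabeled insulin, and fit the decay. For imaging I'll take whichever receptor is fullest near 1 nM, using half-life to support the choice.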